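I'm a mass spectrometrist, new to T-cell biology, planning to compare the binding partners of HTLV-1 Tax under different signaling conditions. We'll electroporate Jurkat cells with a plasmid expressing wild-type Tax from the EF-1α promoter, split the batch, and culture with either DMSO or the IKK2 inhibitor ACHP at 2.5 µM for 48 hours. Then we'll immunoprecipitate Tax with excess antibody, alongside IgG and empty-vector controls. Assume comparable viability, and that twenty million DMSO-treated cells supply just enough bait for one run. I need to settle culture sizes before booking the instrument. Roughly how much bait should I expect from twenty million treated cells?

Should equal cell numbers give equal bait? Splitting one batch matches delivery. Viability is comparable, and excess antibody means recovery should track the amount of Tax. EF-1α is not usually regarded as an NF-κB dependent promoter. So far, I would expect similar yields.

But is Tax a passive passenger? No. It binds NEMO and drives IKK, switching on NF-κB and reshaping the cell that makes it. Does that feed back on Tax? I think it probably does in T cells, though results differ between labs on whether NF-κB activity helps sustain Tax protein. Tax is ubiquitinated and held in signaling complexes, and NF-κB changes the expression of proteins that govern such modification and turnover. If that activity helps Tax accumulate, blocking IKK2 removes the support. A constitutive promoter would maintain the message without protecting the protein.

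Would the exposure be long enough to matter? A brief treatment might leave the existing pool intact. Here the inhibitor is present for essentially the whole 48 hours of expression. The control cells can build up Tax with any feedback running, while treated cells cannot. Healthy cells could therefore hold much less bait. Your IgG and empty-vector controls would not correct for this, and weaker partner signals could look like lost interactions.

How much less? I am moderately confident of the direction and much less sure of the size. For planning, I would expect about a quarter of the control yield, and it could be lower. That is a budgeting guess, but twenty million treated cells will probably fall short when the control only just suffices.

I would provisionally allow eighty to one hundred million treated cells per run. Before booking, do a small 48-hour pilot and blot Tax against a dilution series of the DMSO lysate. Then set the final culture size from that ratio, so both runs receive similar bait.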